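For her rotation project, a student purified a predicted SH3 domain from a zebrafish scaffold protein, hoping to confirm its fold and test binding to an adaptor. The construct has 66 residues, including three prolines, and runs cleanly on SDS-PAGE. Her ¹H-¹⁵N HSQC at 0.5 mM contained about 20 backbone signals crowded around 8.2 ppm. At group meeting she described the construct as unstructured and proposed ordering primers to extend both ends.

New primers are premature. Subtracting the prolines and the first residue leaves 62 expected signals, and she has seen about 20. A folded domain that clumps can produce this picture because only its floppy parts still give narrow lines. SDS would dissolve the clumps on her gel.

The deciding experiment is a much longer HSQC at roughly 20 μM, followed by additions of CHAPS detergent up to roughly 10 mM, with temperature and pH held steady. At each addition she should lower the contours and count both outlying and total peaks, settling on the least detergent that brings her near 62. If many outlying peaks return, the construct probably folds. If a sharp, almost complete set stays central, revisiting the boundaries makes sense. How often this rescue works is unknown, so she should also check particle size by gel filtration.

Because CHAPS might mask an interaction, she should add a small excess of unlabeled SH3 domain to ¹⁵N-labeled adaptor without it. She should look for intensity losses and shifts relative to a nonbinding control domain.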